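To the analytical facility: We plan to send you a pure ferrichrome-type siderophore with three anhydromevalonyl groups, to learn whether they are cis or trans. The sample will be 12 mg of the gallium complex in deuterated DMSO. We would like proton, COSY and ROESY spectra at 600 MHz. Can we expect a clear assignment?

With a metal complex, we first consider whether the metal could obscure the distinction you want. Iron does so in this family. It broadens NMR signals, and the isomeric complexes give similar MS/MS spectra. Samples too small for NMR are therefore stripped of iron and assigned by hydroxyornithine loss (trans) or successive acyl losses (cis).

You have ample material for NMR, however, and gallium(III) is diamagnetic, so you can expect sharp signals and a direct answer. The vinyl proton should show its stronger ROESY contact to the nearby methylene in a trans chain, and to the methyl in a cis chain. Send the sample as planned.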